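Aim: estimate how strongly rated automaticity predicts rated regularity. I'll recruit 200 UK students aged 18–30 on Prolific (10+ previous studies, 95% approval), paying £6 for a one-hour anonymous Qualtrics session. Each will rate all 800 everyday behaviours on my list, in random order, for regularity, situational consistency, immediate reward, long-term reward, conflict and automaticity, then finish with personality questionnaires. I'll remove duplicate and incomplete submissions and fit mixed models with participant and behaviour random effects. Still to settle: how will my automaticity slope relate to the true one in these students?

Each number starts with a student reading a behaviour, recalling it and making a judgement. I am asking for 800 × 6 = 4,800 of those in 3,600 seconds, which allows 0.75 seconds each before consent and the personality questionnaires. At a rough but brisk three seconds per rating, the task takes four hours, and £6 becomes £1.50 an hour. Ordinary online carelessness would be a modest concern in a well-sized survey with these participants. Here, careful completion within the session is impossible, and it would be in a laboratory too.

So where do the judgements go? Conscientious students will mostly quit or time out, and I then discard their incomplete submissions, including their good early answers. Those who finish near the hour must be clicking with little or no reading. My completeness filter therefore selects for the worst data, and a 95% approval history cannot prevent that.

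What reaches the model depends on the shortcut. Random clicking pulls the slope towards zero: if only a quarter of rows were considered and the rest were independent noise of similar variance, I would recover roughly a quarter of it. Giving the same value across a behaviour's scales instead manufactures a positive slope. Participant intercepts absorb a constant response preference, but neither of these distortions. Random order spreads the damage across behaviours without removing it.

My slope will not be a usable estimate of the true one, and I may not get 200 completions at all. Attenuation is my best guess, but copying could inflate it, so I cannot call it a lower bound. I should give each student a random, overlapping subset of about 80–100 behaviours and pilot the timing. With 200 students, that yields 20–25 raters per behaviour, which the crossed mixed model can handle.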